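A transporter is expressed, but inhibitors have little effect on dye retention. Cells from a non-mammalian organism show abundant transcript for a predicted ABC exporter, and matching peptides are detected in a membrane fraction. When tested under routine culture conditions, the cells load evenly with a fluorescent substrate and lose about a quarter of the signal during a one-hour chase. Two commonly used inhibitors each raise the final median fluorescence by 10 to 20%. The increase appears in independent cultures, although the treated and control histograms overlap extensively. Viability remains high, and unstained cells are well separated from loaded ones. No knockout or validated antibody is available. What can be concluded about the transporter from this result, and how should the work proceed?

The transporter is expressed, but its contribution to dye export is unproven. A reproducible 10 to 20% increase is consistent with modest efflux, despite overlapping histograms. If controls fall from 100 to 75, even complete inhibition during the chase would raise the final signal by only 33%. Given equal loading, the inhibitors are therefore preventing about 30 to 60% of the loss, although they could be acting on another pump.

I would proceed in this order:

1. Widen the assay window. Split one loaded batch, chase for two to three hours with several time points, and compare loss rates across independent cultures. Correct for dilution if the cells divide. If they are cultured cool, add a parallel chase 5 to 10°C warmer, since export at growth temperature can be too slow to show inhibition clearly. Warming does not suit every organism or dye, so check viability and run vehicle controls at each temperature.
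2. Titrate both inhibitors, since potency against mammalian pumps may not carry over. Include vehicle and inhibitor-only controls, and reduce any serum, which binds many drugs.
3. Chase in the cold or after ATP depletion. Loss that persists without ATP suggests leakage.
4. Try other substrates, such as calcein-AM, rhodamine 123 and Hoechst 33342, because the present dye may be poorly transported.
5. Test the specific gene by knockdown, if feasible, or by expression in a host with little background efflux, alongside empty-vector and ATPase-dead controls.

If genetic tests are impractical, report modest inhibitor-sensitive dye loss in cells expressing a candidate exporter.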